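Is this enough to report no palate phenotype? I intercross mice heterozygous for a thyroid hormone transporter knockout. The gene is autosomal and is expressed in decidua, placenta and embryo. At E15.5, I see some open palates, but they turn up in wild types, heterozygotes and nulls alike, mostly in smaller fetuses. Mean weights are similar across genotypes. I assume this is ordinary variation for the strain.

Not yet. Your wild types share a mutant mother with the nulls, so disturbed hormone handling could be delaying them all. That would look exactly like strain variation.

Test this by collecting intercross litters and wild-type × wild-type litters side by side, from colony dams of similar age and parity. Score palates blind, plot them against weight, and compare your two wild-type groups with dams as replicates. An excess among intercross wild types points to an effect of the cross. Repeat near term, because a late palate may still close.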